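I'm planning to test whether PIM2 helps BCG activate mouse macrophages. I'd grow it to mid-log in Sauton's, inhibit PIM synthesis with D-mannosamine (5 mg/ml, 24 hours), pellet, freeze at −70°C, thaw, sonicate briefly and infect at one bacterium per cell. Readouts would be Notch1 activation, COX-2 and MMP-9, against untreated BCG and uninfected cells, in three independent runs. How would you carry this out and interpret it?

My first thought is that 5 mg/ml is roughly 25 mM mannosamine, so could a weaker response just mean you've killed the bacteria? For that to explain it, you'd need substantial killing, and the readouts would have to depend on live organisms. But these early responses are driven largely by cell wall components acting on receptors such as TLR2, and dead mycobacteria still stimulate those well. The exposure lasts only about one doubling, and both preparations get the same freezing and sonication. You'll also titre the thawed stocks to set the dose, so any major killing would be obvious. If you dose by colony count, modest killing actually adds more bacterial material to the treated wells, which works against a reduced response. I don't see viability as a likely explanation.

In practice, I'd split one culture, treat half, and wash both before freezing so that you don't carry mannosamine onto the macrophages. Count and plate a thawed, sonicated aliquot of each, then infect at matched doses. Blot for cleaved Notch1 over the first few hours, and measure COX-2 and MMP-9 transcripts and protein at roughly 12 to 24 hours, comparing the arms within each run.

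One doubling will leave plenty of existing PIM, so I'd expect a partial reduction at most, and I'd check the depletion by thin-layer chromatography. An unchanged response would say little if PIM2 had barely fallen. PIM2 is also the precursor of the higher PIMs, lipomannan and lipoarabinomannan, so the treatment tests that family, and purified PIM2 would show whether it can supply the signal itself.

So go ahead with the design. If untreated BCG raises all three readouts above uninfected cells and treated BCG consistently raises them less, conclude that PIM synthesis contributes to macrophage activation, consistent with a role for PIM2.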